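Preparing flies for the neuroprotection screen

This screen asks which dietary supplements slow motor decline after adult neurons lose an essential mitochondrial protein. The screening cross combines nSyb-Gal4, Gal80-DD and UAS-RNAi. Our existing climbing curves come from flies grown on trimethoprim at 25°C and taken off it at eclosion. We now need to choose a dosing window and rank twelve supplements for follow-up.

1. Rebuild the baseline before ranking anything. Trimethoprim gives incomplete repression at 25°C, so the existing curves may reflect developmental injury. A supplement that protects adult neurons could then look useless.
2. Vortex solid trimethoprim into 50°C food at 0.29 g/L (1 mM) to stabilize Gal80-DD. Keep it covered at 4°C for no more than a week.
3. Hold knockdown and control-RNAi crosses on this food at 18°C until the progeny eclose. This is the decisive change, because cold and drug together suppress far more leak than either alone. Budget three weeks.
4. Put new adults on trimethoprim-free food at 25°C to release Gal4.
5. Require control-level climbing on day 1, using at least five vials of 10–15 males per genotype. Eclosion counts cannot substitute, since damaged flies still emerge.
6. Examine neuronal mitochondria in larvae and day-1 adults, because reporters can overlook leak. The approach has had limited validation, and mild defects may remain.
7. Retest climbing weekly, and dose across the period of decline, when there is still function to protect.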